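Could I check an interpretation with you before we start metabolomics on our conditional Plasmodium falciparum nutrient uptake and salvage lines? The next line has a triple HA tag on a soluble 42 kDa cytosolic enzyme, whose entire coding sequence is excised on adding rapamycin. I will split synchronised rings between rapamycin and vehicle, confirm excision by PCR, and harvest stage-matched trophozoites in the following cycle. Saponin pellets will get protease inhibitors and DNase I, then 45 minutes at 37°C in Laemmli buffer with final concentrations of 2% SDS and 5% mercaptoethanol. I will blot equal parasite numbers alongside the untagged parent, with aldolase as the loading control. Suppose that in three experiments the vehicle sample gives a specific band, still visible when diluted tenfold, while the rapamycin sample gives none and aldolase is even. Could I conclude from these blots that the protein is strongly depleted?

An empty lane tells you as much as the blot's sensitivity allows, and you have measured that. If a tenth of the vehicle sample is visible under the same conditions, the rapamycin sample holds less than about a tenth as much tagged protein. The untagged parent establishes the band's identity. Because the whole coding sequence is excised, there is also no remaining fragment of the gene to make an untagged product that the antibody would miss.

Could the mild heating have left protein undissolved? SDS binds at about 1.4 grams per gram of protein, so 2% can coat around 14 milligrams per millilitre, comfortably above an ordinary blotting sample. The mercaptoethanol is about 0.7 M, and DNase reduces the viscosity. A soluble 42 kDa enzyme should dissolve readily in that mixture over 45 minutes. Proteolysis during the warm incubation is conceivable, but you have inhibitors present, and the vehicle band survives identical handling. Degradation would have to remove over 90% of the target only in the rapamycin samples, three times, while sparing aldolase.

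A nutrient salvage mutant might also be delayed or sick, and younger parasites could contain less of the enzyme for that reason alone. Matching stages and loading equal numbers address this. If fragile parasites leaked their cytosol during saponin treatment, they should lose soluble aldolase too, and a loss large enough to erase your band would be hard to overlook.

The timing makes biological sense as well. Protein made before excision is shared among some twenty daughter parasites, so even a stable enzyme should be greatly diluted by the next trophozoite stage, while the controls make a fresh supply. The PCR independently confirms the cause.

Yes, you could confidently conclude that the protein is strongly depleted, by roughly 90% or more in trophozoites of the following cycle. That does not establish complete absence, which your claim does not require. I would keep the protocol as it is and proceed to metabolomics at that same stage.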